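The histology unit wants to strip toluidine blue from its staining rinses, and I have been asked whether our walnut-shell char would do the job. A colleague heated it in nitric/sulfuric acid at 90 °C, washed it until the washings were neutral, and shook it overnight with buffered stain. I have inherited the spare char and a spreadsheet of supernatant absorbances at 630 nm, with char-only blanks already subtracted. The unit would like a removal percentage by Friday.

Each of these readings comes from whatever stayed in the liquid after the spin, so it depends on both how much dye remains and what state that dye is in. Char oxidized this hard can keep shedding soluble brown fragments after thorough washing. They seem to bind dye in solution, pushing its band about 35 nm to longer wavelengths. The blanks took away the fragments' own color, but left any effect on the stain.

Would that matter here? For a Gaussian band 80–100 nm wide at half height, such a shift would cut the reading by about a third with all the dye still dissolved. That is only arithmetic, but I could be calling stain removed when it is still in the water. I won't quote a percentage yet.

First I'll shake the char overnight in plain buffer, at the same dose and pH, and spin it down. A brown tint would be a warning. Then comes the deciding measurement, which is a full scan of that leachate, a fresh test supernatant and a dye-only control. With the leachate spectrum subtracted, the test band should have the control's position and shape, within the scatter of my replicates.

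I'll also put known amounts of stain into solid-free leachate and compare the blank-corrected spectra with standards in buffer. That control follows from an inferred mechanism and isn't established, but any difference would show interference without the grains present.

If shape and response are unchanged, I'll report 100 × (C0 − Cf)/C0, where C0 is the control concentration and Cf is what remains. If the band moves, I'll describe the leaching and shift, say that this assay cannot quantify removal, and keep the char out of any ranking. Following the peak won't help, since free and bound stain may absorb differently. A number would need a separately validated method, such as chromatography with spike recovery.

We could also remake the char more gently, perhaps keeping the mixed acid to 60 °C and 30 minutes at most. The evidence for that boundary is narrow, so I would scan the new batch too.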